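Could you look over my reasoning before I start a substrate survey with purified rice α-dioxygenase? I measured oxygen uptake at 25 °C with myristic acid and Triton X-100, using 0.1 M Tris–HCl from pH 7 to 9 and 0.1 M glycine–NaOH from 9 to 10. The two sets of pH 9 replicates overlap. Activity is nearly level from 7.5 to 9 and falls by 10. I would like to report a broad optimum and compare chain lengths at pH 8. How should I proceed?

Go ahead with that reading. An α-dioxygenase profile can mislead when the assay contains phosphate or an inhibitory sulfonate such as PIPES, particularly in a universal mixture that puts it at every pH. You used Tris and glycine separately, and they agree where they meet, so the change of buffer does not explain the decline.

Report the plateau with its assay conditions. Then measure replicate initial rates for each fatty acid in 0.1 M Tris–HCl at pH 8, holding temperature, detergent and substrate concentration constant and subtracting enzyme-free blanks. You need no further buffer screening.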